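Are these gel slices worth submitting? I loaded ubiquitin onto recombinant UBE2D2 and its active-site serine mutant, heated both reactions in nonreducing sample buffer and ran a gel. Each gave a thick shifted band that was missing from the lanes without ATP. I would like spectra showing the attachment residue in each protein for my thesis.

Yes, submit both, with the ATP-free controls. Although these bonds are labile, abundant thioester and oxyester conjugates can retain enough diglycine through boiling and in-gel trypsin for ordinary LC-MS/MS. Request no thiol reductants or iodoacetamide, and search for 114.0429 Da on cysteine, serine and threonine as well as lysine. The supporting evidence is narrow, but your pair directly tests survival in your hands. Heat and lengthy alkaline digestion can still cause losses, so denature any scarce samples in room-temperature SDS, and consider a brief pH 5 digest if a site goes undetected.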